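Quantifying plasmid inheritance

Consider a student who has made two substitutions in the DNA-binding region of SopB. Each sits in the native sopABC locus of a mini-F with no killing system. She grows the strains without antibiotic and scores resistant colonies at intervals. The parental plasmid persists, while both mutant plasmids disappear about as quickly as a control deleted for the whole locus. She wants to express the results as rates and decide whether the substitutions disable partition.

The first question is whether the assay could be concealing anything. When partition genes are expressed beside their centromere, a weakened protein can still give nearly normal stability. A stable mutant therefore calls for a second test, with the operon supplied from a separate low-copy vector to a centromere-only plasmid. Here, however, both mutants already behave like the deletion control. Their defects are in full view, and that control marks the ceiling for a simple failure of partition. A second layout would add little, so the ordinary analysis is appropriate.

1. Calculate the plasmid-bearing fraction F at each sampling time by dividing resistant colonies by all colonies scored.
2. Count generations, n. Each passage contributes the base-two logarithm of the final viable count divided by the starting count.
3. Calculate loss per generation as L = 1 − (Fₙ/F₀)^(1/n). Use early samples for the mutants, since a rate of 5% halves F in about fourteen generations. Follow the parent for longer, and give an upper bound if no losses appear.
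4. Repeat with independent transformants. Report L(mutant)/L(wild type) together with the deletion control's rate, so readers can see how near the ceiling each mutant lies.
5. Check that protein levels and plasmid copy number resemble those of the parent. A degraded protein or a replication problem could also cause rapid loss.
6. Before blaming DNA binding specifically, measure it, and confirm that SopA binding and self-association remain intact. Express the deficit as wild-type activity divided by mutant activity, and present it beside the loss rate.

If the controls hold, the student can conclude from her existing constructs that both substitutions disable partition. She should not rank the two by small differences near the ceiling, or infer the minimum binding activity that a cell needs, since deficits in cells may differ from those measured with purified protein.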